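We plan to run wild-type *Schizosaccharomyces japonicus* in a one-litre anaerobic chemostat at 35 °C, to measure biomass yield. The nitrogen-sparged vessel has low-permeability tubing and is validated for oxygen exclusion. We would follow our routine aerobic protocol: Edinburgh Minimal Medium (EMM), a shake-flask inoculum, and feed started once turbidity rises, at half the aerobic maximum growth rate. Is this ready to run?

Oxygen creeping through the tubing is the customary fear, but your validation covers it.

I would hesitate over something else: the protocol treats the first signs of growth as proof that a medium works in a new environment. Cells carry reserves from their previous surroundings, so they can multiply briefly where they cannot persist. Your inoculum will bring lipids made in air. Turbidity could rise, trigger the feed, and then fall as the culture washes out, leaving you blaming the dilution rate.

This yeast does grow anaerobically without added sterols, and in EMM at 37 °C it can be about as fast as in air. However, failure in EMM has also been reported, albeit without supporting data, and the difference between laboratories is unexplained. Whether your reactor would be affected is only a suspicion until you try it.

Run a batch pilot in that vessel at 35 °C, inoculated from an anaerobic EMM preculture grown to the end of exponential phase. Compare it with anaerobic yeast extract with supplements (YES) and aerobic cultures in both media. If EMM supports sustained growth, set the dilution rate comfortably below the anaerobic rate that you measure. If anaerobic EMM is the only failure, change to YES or, for a defined feed, the tested buffered, supplemented yeast nitrogen base medium. Measure the growth rate in that medium before starting the pump.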